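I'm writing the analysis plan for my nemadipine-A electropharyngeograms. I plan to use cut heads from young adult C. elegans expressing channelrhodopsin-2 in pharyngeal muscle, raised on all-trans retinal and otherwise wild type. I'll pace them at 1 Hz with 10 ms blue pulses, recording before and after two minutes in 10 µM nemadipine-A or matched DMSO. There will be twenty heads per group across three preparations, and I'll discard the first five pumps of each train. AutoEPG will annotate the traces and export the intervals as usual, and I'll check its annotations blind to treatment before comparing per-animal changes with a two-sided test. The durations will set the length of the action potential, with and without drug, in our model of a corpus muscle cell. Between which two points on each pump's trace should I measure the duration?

An electropharyngeogram mainly reflects how quickly the muscle's membrane potential changes, so the edges of an action potential appear as spikes. The large positive E spike marks the rapid depolarisation, and the large negative R spike marks repolarisation of the corpus. The smaller, later r spike comes from the terminal bulb. Since your model describes a corpus cell, measuring through to r would add time that belongs to another part of the pharynx.

The beginning deserves a little more thought because you are pacing with light. Light onset is precisely timed, but it marks the stimulus, and there can be a delay before the muscle fires. Nemadipine-A inhibits the L-type calcium channel EGL-19 and could alter that delay, so starting at the flash risks mixing a change in excitability with a change in duration. The small e spike is no better, as it normally reflects input from the MC neurons and need not precede a light-driven pump.

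Could channelrhodopsin itself distort the measurement? Its current may contribute an early deflection, but a 10 ms pulse and the channel's closing tail should be over well before a typical plateau ends. The stimulus is also identical before and after treatment. The drug could shrink the spikes enough to confuse AutoEPG, but your blind review already addresses misplaced annotations. Likewise, fixed pacing removes most of the influence of pump rate, discarding five pumps allows the train to settle, and matched DMSO accounts for solvent effects and rundown in the cut heads.

The remaining limitation is that you are recording a summed extracellular signal, so the interval estimates the timing of the corpus as a whole. Its cells are electrically coupled and fire nearly together, which makes that a reasonable estimate for one model cell.

I am confident that the usual measurement suits your purpose. Measure from the peak of the large positive E spike to the trough of the large negative R spike, also called E2 to R1, and go ahead with the analysis as planned.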